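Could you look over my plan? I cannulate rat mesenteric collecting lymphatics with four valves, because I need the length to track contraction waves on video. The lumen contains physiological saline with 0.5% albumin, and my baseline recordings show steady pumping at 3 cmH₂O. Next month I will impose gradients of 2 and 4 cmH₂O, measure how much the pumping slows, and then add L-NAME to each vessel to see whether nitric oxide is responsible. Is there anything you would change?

Change the perfusate. In ordinary albumin saline, healthy segments this long rarely slow at those gradients, probably because their resistance keeps shear too low to release much nitric oxide (NO).

1. Add 1 mM L-arginine, the NO precursor, to the albumin saline in the tubing, pipettes and lumen. Most long segments then lose frequency and amplitude with flow. Report this as an enhanced response.
2. Use resistance-matched pipettes with tips near 100 µm outer diameter. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, and record under albumin-free superfusion.
3. Apply inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Return to 3/3 and require 75% of baseline amplitude within ten minutes.
4. Do the blockade in separate, unsupplemented vessels, because arginine often outcompetes the inhibitor. Choose two-valve segments, which usually respond unaided, and test before and after 20–30 minutes of 100 µM L-NAME in the bath. Avoid 1 mM, which itself weakens contractions.

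The evidence is limited and shear was not measured, so pilot this on your rig.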